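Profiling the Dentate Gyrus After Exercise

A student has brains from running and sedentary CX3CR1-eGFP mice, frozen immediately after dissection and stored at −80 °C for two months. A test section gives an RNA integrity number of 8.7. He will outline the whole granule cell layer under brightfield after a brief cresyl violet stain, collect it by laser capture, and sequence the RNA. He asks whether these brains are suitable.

They are suitable, and the ordinary fresh-frozen workflow applies. Untreated freezing causes difficulty when individual cells must be found by soluble eGFP, whose fluorescence is usually weak in such sections. That task calls for sucrose perfusion and overnight sucrose immersion before freezing, which preserve visibility without the RNA losses of fixation. Here the target is an anatomical layer recognized by a stain in transmitted light. The reporter plays no part in finding it.

The student should cut cryosections with RNase-free tools and keep them frozen until staining. He should move each slide directly into 70% ethanol, stain briefly with alcoholic cresyl violet, dehydrate through graded ethanol and xylene, and dry it thoroughly. Keeping contact with water short limits RNase activity.

He can then capture the layer at matched levels in every animal, lyse it promptly, and extract RNA on a column. Checking RNA integrity on one stained slide will show whether handling has caused damage. Both groups should be represented in every batch, and the results interpreted as expression in the whole layer.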